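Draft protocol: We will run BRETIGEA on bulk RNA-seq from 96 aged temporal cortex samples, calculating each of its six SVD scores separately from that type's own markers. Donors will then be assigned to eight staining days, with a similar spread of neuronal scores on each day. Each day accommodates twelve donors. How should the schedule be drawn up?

Comments: Running a whole marker catalogue yields a score for every entry, even where the genes hardly vary together. In this tissue, the oligodendrocyte progenitor markers correlate at about 0.1, and their estimate is too unstable to be a default covariate.

To affect your schedule, however, that score would have to feed into the assignment. You use only the neuronal score, whose markers agree well, and separate calculation makes it identical whether or not progenitors are scored. Proceed as drafted.

1. Generate the six scores.
2. Rank donors by neuronal score and divide them into twelve consecutive groups of eight.
3. Randomly assign one donor from each group to each staining day.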